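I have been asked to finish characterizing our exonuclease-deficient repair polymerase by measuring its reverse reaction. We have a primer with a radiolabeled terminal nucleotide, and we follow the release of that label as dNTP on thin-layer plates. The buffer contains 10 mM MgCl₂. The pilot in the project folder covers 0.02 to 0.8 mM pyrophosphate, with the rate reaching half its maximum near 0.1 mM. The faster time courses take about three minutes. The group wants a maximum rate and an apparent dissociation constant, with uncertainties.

The usual approach is to add premixed Mg²⁺ and pyrophosphate (PPi) to the enzyme–DNA complex and fit the rates to a hyperbola, and its flaw is that Mg-PPi precipitates above roughly 5 mM. If saturation required that much, I would have to keep the two apart until time zero and finish within the 30 seconds or so before solid forms. A three-minute reaction would be too slow for that.

But this enzyme is half saturated near 0.1 mM. The pilot's top concentration of 0.8 mM already gives almost 90% of the maximum rate, and it is well below the troublesome range. Magnesium is also in more than tenfold excess throughout. I can use the ordinary procedure.

1. I will prepare fresh Mg-PPi mixtures to give final PPi concentrations of 0.02, 0.05, 0.1, 0.2, 0.4 and 0.8 mM, each with 10 mM Mg²⁺, plus a blank without PPi.
2. I will include about 20 µM of the unlabeled dNTP that matches the terminal nucleotide. This keeps the label from being reincorporated and the primer from shortening further.
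3. I will add each mixture to enzyme–DNA and quench samples in EDTA over about five half-lives, letting the slower reactions run as long as they need.
4. I will measure the fraction of label released and fit each time course to a single exponential.
5. I will fit those rates to k = kmax[PPi]/(Kd,app + [PPi]), inspect the residuals, and repeat the series independently to estimate the uncertainties.

I will report the constants as apparent, since PPi binds productively only to the pretranslocated complex and the fitted Kd reflects that equilibrium too. That is what the group asked for, so I can set up the tubes today.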